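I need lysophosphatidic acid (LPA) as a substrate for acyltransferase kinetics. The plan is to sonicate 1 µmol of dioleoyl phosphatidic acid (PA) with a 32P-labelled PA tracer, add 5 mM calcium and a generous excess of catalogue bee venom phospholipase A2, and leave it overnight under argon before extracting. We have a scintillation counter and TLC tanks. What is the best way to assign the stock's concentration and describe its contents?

Oxidation of the chains overnight would be the usual fear, but your argon deals with that.

What catches my eye is the long exposure to plenty of catalyst. Such conditions give minor activities time to work on other parts of a molecule, so the intended product dwindles while digestion appears complete. A digest of transfer RNA can also look complete and mislead, though the cause may differ: some modified uridines emerge partly as an unidentified heavier product, probably formed during cleavage, and are undercounted.

Your vulnerable group is the phosphate. Commercial bee venom enzyme can degrade some LPA to monoglyceride, probably through a phosphatase impurity, and your tracer leaves with the phosphate. Seeing no PA and one LPA spot, you might assume a full micromole and miss a third lipid entering your kinetics. No typical loss is established, so test your lot.

Sample a pilot at several times, with an enzyme-free control. Count the input and both phases, washing the aqueous phase with butanol to remove LPA. The remaining phosphate counts, less the control's, over input counts, give the fraction lost. Check for monoglyceride with a standard on a second plate, using hexane/diethyl ether/acetic acid (60:40:1) and primuline. If it accumulates, reduce enzyme or time and purify by TLC. Assign the concentration from recovered LPA counts and the PA's decay-corrected specific activity.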